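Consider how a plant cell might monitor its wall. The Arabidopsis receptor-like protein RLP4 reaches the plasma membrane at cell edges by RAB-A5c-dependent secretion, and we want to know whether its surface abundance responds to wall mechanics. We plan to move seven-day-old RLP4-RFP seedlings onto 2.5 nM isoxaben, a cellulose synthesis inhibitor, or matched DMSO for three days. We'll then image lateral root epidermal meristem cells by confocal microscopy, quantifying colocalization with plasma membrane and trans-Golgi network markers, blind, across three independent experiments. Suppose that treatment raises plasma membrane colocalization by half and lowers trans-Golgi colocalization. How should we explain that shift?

Let's follow a meristem cell after transfer. Within minutes to hours of isoxaben reaching it, cellulose synthesis falls, and it starts expanding against a weakening wall. That is the stimulus we care about. But we then wait three days, enough for several divisions. At 2.5 nM, around the range that inhibits root growth, we expect slower elongation, swelling, altered wall composition, stress signalling and reorganized microtubules. We end up imaging descendants that have built their walls and edges under the drug.

Now let's follow RLP4. Its surface level reflects delivery minus removal, and delivery depends on RAB-A5c compartments whose positioning relies on the cytoskeleton and cell geometry. Could a disturbed route give our result? A simple secretion block would lower surface signal, so that fits poorly. But loss of edge targeting could send RLP4 over whole faces, and altered recycling or endocytosis could leave more there. A roughly one-third drop in removal rate would raise a simple steady-state surface pool by half. That is quite plausible in cells this remodelled, with no sensing by RLP4 required.

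We should also remember that colocalization usually reports a share of the signal. Losing intracellular RLP4 could raise the membrane share and lower the trans-Golgi share without adding any surface protein, so the two changes aren't independent confirmation.

We can therefore say that prolonged cellulose inhibition shifts RLP4's relative distribution towards the plasma membrane. Retention by the altered wall is possible, but we can't separate it from altered trafficking here. We should image RAB-A5c and an unrelated membrane cargo alongside RLP4, measure absolute edge and face intensities, and sample over the first minutes to hours, adding an acute perturbation such as mild wall digestion. If surface RLP4 rises while cell shape, RAB-A5c positioning and the control cargo remain normal, we have a case for a specific response to the wall.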